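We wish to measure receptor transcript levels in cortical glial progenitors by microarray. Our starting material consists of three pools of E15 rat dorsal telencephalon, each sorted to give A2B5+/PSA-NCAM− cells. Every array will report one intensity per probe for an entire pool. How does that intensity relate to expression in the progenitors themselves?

Neurons also pass this sort. Assuming equal RNA per cell, the signal is S = pG + (1 − p)N, where p is the progenitor fraction and G and N are progenitor and neuronal expression. Limited evidence puts p near one fifth.

Re-sorting retains both types alike, leaving p unchanged. Raising it requires properties that differ, namely adhesion and survival. Therefore, grow cells on fibronectin/laminin in defined, serum-free medium with 10 ng/mL bFGF for about seven days, passaging twice and removing nonadherent cells. Measure p as the βIII-tubulin-negative fraction before and afterward. As p approaches one, S approaches G for cultured progenitors.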